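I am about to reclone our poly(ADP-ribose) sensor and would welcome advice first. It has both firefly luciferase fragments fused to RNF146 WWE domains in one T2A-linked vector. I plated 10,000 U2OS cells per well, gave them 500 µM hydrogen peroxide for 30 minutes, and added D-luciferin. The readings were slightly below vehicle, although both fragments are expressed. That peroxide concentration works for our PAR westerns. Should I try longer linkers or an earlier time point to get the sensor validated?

Keep the construct and the timing, and cut the peroxide at least tenfold. In osteosarcoma cells, expect this sensor's 30-minute signal to grow from around 12.5 µM to 50 µM and then be suppressed. A perfectly functional sensor can look dead at 500 µM. PAR can still be present at that time, so your readings do not show that you missed the peak. Peroxide may disturb the luciferase readout through oxidation, but the mechanism is uncertain.

1. Plate your usual 10,000 cells per well in 96-well plates the day before, with roughly eight replicates per condition.
2. Include a matched line made with the same vector but carrying R163A in the WWE domain of the N-terminal fragment. That domain cannot bind PAR, so the line reveals effects on luciferase itself.
3. Give both lines vehicle or 3.1, 6.25, 12.5, 25, 50, 100 and 200 µM peroxide for 30 minutes. For a quick single-dose check, use 50 µM, or 25 µM to stay further from suppression.
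4. Replace the treatment with medium containing 150 µg/mL D-luciferin and read after four minutes. You need neither a kinetic trace nor a PARG inhibitor to see a response.
5. Within each line, divide the mean at each dose by the vehicle mean. If the sensor climbs while the mutant holds steady, you are seeing PAR. If both sink, you are seeing interference, which must not be scored as PARP inhibition.
6. Pick a dose before the curve turns over. Confirm there that PARP inhibition lowers the light and PARG inhibition raises it.

Methyl methanesulfonate at a few hundred micromolar offers a second positive control. Your western may be negative under these milder treatments because it is less sensitive, and that would not refute the sensor. Finally, the 50 µM ceiling comes from a single line, so repeat the titration whenever you change cells, density, medium, exposure time or luciferase.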